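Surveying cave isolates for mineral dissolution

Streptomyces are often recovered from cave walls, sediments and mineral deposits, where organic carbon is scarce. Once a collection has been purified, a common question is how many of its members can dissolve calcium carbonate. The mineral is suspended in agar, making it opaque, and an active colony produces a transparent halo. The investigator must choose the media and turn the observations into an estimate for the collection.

The most consequential choice is to include minimal agar without added sugar. Supplying glucose throughout seems sensible, because its conversion to acid should dissolve carbonate. On dilute nutrient agar it does help, probably by offsetting ammonia released from amino acids. On minimal agar it can have the opposite effect, and a screen that always includes sugar may lose the majority of its positives. The mechanism of this suppression is unknown.

1. Prepare the primary medium by combining, per litre, 10 g agar, 2 g CaCO₃, 0.5 g K₂HPO₄, 0.5 g L-asparagine, 0.2 g MgSO₄·7H₂O and 0.01 g FeSO₄·7H₂O. Always specify the nitrogen source, as the use of ammonium salts can lower the pH.
2. Prepare a companion medium differing only by 5 g/l glucose, which detects strains that require sugar.
3. Where resources permit, add 1:100 nutrient agar with 2.5 g/l CaCO₃, in versions with and without 2 g/l glucose. Sacrifice the latter first.
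4. Spot the whole collection on every medium and hold it at 28°C for four weeks, together with uninoculated plates. Assess growth and halo formation independently.
5. State the proportion positive on each medium. The proportion positive on one or more is a lower bound for the collection.
6. Count the isolates clearing only the primary medium and those clearing only its companion. An excess of the former indicates that glucose is mainly suppressive.

An isolate should be reported as showing no detectable dissolution only after testing on the primary medium, and the media tried should be named. Vigorous growth on glucose, reproducible blanks and acid indicator tests cannot replace that step.

These recommendations rest on limited evidence and may not extend to other genera or richer habitats, which makes the final comparison worthwhile in every new collection. Whether halo formers dissolve carbonate in the cave itself requires separate investigation.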